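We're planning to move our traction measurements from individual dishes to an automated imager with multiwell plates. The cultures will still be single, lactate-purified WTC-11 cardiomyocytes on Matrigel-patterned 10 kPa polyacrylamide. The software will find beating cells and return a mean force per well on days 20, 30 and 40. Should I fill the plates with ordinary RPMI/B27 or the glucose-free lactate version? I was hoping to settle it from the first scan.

Put both on a pilot plate and settle it from the whole series. Changing the imager doesn't change how these cells behave. Those returned to glucose can look bigger and pull harder at day 20, then fade and drop out sooner. Those kept in lactate can hold their force to day 40, provided they stay measurable. Not every lab gets the same result, which is why you need your own plate.

Also change what the software saves. If it finds beating cells afresh at each scan, a well can lose most of its cells and still report a respectable mean.

1. After purification on days 12 to 16, send half of one batch back to glucose. Give the other half glucose-free RPMI 1640 with glutamine and B27, starting at 4 mM sodium DL-lactate.
2. Load several wells per medium on day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement. Take both out 24 hours later and feed every second day.
3. Store coordinates for roughly 100 cells per medium at the first scan, and return to them on days 30 and 40. Use 1 Hz pacing each time.
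4. Classify every position as beating, attached but not beating, or empty. Add a live/dead stain after the last scan, since an unmeasurable cell isn't necessarily dead.
5. Export individual values, then calculate geometric mean force and force relative to day 20, with counts beside them.

Use that plate to work out how many wells you need, too. You can lose around two thirds of the cells even with lactate, so tripling your final target is a sensible first try.

Mostly empty positions, or poor results in both media, mean you should sort out adhesion before trying mixed fuels or fatty acids. Otherwise, use glucose if it ties or wins at day 40, and use lactate if it preserves force and cell numbers better in two separate batches.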